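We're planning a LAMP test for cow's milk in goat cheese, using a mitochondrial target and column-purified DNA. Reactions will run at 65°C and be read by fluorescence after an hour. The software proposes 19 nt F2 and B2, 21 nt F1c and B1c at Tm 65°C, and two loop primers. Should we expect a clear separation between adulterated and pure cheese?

Look at how the software sizes the parts that double back on themselves. It treats them as free strands that must find a partner, although their partner is on the same molecule. Such estimates probably understate a fold's stability, leaving you with extra bases that may help primers tangle with themselves or each other.

Your folding parts are F1c and B1c. If their length slows true amplification or promotes template-free products, the gap between positives and negatives will narrow, and an honest cheese could look adulterated at one hour. For your target and mix, that is a suspicion to test.

At 65°C, stems well below the customary length often give faster or cleaner LAMP. Order four inner primer pairs, removing bases from the 5′ ends of both stems to reach roughly 17 nt (Tm 57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Calculate those values for the stem alone, and change nothing else. Follow replicate positives and water controls for 90 minutes, then choose the quickest pair among those with the quietest controls. Confirm it on about 20 pure goat cheese extracts and a dilution series of cow DNA in that extract.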